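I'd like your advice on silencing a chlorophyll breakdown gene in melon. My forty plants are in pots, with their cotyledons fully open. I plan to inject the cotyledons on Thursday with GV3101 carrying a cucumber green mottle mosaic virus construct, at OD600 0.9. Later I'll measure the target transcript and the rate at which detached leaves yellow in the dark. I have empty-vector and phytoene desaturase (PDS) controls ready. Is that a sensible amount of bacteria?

Yes, 0.9 is sensible. The time to be wary of that range is when germinated seeds sit in the suspension. Bottle gourd seeds soaked for a day with your strain and vector bleach far less often with PDS at 1.0 than at 0.4. Your melons are already growing in pots and will receive the bacteria by injection, so that gives you no reason to dilute. The customary 0.8–1.0 remains reasonable for plants at this stage.

Suspend the cells in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone, and bring all three suspensions to the same density. Assign plants to the constructs at random, inject the cotyledons and grow the groups side by side. Once the PDS plants show bleaching, sample leaves of matching age from the target and empty-vector groups. Measure the transcript in each plant you use for the yellowing assay, because knockdown will be partial and will vary between plants.

Go ahead on Thursday and inject at OD600 0.9 as you planned.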